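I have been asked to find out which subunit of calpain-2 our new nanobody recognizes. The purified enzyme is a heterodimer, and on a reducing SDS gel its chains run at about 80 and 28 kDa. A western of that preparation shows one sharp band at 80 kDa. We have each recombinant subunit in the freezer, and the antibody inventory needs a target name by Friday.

Could this band need both chains? That can happen when partners run almost together, as H2A and H2B do, probably because they reassociate on the membrane as SDS washes out. I would then load the pair beside the single subunits and confirm by overlay and ELISA.

My chains sit about 50 kDa apart, though, so the small one is not there to contribute at 80 kDa. The ordinary reading holds. I will run one subunit per lane beside the whole enzyme, include a detection-only strip, and record the large subunit once its lane reacts.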